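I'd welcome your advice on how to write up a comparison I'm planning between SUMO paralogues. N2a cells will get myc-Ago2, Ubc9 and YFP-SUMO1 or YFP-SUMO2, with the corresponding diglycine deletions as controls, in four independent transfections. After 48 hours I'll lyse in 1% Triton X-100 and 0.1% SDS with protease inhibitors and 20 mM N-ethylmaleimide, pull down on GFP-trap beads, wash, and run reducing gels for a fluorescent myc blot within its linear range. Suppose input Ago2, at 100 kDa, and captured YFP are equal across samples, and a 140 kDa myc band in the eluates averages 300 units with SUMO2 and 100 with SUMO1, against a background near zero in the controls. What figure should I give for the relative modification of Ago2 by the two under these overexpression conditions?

The comparison depends on the 140 kDa band being Ago2 covalently joined to YFP-SUMO. Could it be some other slow form of Ago2 carried down on the beads? That form would have to survive a reducing SDS gel, run about 40 kDa above Ago2, which is just the mass of one YFP-SUMO, and appear only when SUMO has the diglycine needed for conjugation. Ago2 sticking to the beads, YFP or the SUMO surface would also appear in your deletion controls, and unmodified Ago2 brought down by a SUMOylated partner would run at 100 kDa. With the controls near zero, the band can confidently be assigned to the conjugate.

The intensities are also directly comparable. Both conjugates are detected through the same myc tag within the linear range, so differences between paralogue antibodies do not arise. Input Ago2 and captured YFP are equal, and N-ethylmaleimide protects both conjugates from SUMO proteases after lysis. With negligible background, the ratio is simply 300 divided by 100.

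Calculate the ratio within each of the four transfections and show the individual values, with a geometric mean and confidence interval. The figure to give is about threefold, which you could write as: "Under these overexpression conditions in N2a cells, approximately three times as much Ago2 was recovered conjugated to a single YFP-SUMO2 as to a single YFP-SUMO1."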